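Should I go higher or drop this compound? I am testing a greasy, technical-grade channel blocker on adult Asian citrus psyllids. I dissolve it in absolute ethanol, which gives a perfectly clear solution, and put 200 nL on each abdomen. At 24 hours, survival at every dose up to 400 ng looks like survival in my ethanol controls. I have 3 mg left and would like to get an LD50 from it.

**Best answer:** First repeat those doses with 0.01% Tween-80 in every solution, controls included. Bring 100 µL of Tween-80 to 10 mL with ethanol, then dilute that hundredfold in ethanol. A fully dissolved compound can still fail to get into a waxy insect, and solvent alone can understate potency tenfold or more. The surfactant probably helps spreading and uptake. Evidence covers few compounds, so run matched ethanol-only doses alongside, with their own control. Kill that appears only with Tween means formulation was limiting. Change solvent or go higher only if both fail.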